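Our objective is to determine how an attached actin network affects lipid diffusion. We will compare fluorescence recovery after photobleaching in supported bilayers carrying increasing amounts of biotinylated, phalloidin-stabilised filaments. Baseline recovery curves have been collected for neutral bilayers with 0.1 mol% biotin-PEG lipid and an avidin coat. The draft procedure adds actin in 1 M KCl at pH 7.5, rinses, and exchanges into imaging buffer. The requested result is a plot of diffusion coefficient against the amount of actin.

The pairing of avidin with 1 M KCl threatens the whole comparison. That much salt screens the attraction that brings negative filaments to positive avidin, so little actin may attach at any dose. A flat plot could then suggest that actin has no effect when no network was ever present.

We will load at 50 mM KCl, building different densities through successive ten-minute additions of 10–100 nM actin from a cut tip. Each chamber will be rinsed with five to ten volumes at that salt concentration.

After exchange into imaging buffer, we will measure coverage by stationary filaments in TIRF and use widefield to identify loosely anchored ones. Diffusion coefficients will be plotted against this measured coverage, with avidin-only baselines recorded in the same buffer.

Parallel chambers with unbiotinylated filaments will test whether the network is tethered through biotin. If they retain substantial actin, or high salt proves essential, we will adopt neutravidin and repeat the baselines. Because the loading guidance is largely qualitative, coverage will be verified in every chamber before bleaching.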